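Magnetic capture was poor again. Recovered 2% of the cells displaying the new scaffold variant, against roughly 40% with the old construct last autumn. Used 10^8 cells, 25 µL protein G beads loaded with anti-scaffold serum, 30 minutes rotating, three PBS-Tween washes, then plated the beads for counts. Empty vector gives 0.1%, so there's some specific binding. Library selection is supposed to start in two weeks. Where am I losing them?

My best bet is at binding, because the variant displays poorly or the serum recognises it weakly. Repeat beside the old construct, plating input, unbound fraction, washes and beads.

1. If only the variant stays unbound, check display by flow through a shared tag, or by blotting after proteinase K on intact cells, with a periplasmic control. Serum staining alone can't decide, since an altered fold may hide epitopes even from a polyclonal. Low display calls for gentler induction, and normal display for tag capture, which also reduces library bias.
2. If both stay unbound, replace the beads and serum aliquot, and wash away free antibody before adding cells.
3. If cells emerge in washes, bind for an hour and wash gently in PBS with 0.1% BSA.
4. If totals fall short, suspect clumping or killing, since several cells on one bead give one colony. Try 10^7 cells without Tween.

Before committing the library, confirm enrichment from a 1:1,000 mixture with empty-vector cells.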